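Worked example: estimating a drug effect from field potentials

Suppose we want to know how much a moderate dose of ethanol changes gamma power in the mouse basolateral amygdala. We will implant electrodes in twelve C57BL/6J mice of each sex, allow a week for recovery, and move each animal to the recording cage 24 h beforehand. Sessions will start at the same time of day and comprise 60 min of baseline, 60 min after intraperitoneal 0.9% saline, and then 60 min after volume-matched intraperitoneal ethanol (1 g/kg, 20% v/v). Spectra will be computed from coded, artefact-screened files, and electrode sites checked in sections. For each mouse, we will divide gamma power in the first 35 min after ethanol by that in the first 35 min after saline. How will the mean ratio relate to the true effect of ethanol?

I notice that ethanol always comes second, so the ratio contains its effect along with anything else that differs between the two injections. Handling and a needle arouse a mouse and can alter amygdala gamma. Both windows include that disturbance, but if the response habituated or sensitized, it would not cancel completely. To matter, the change would have to be large and sustained. As a rough illustration, a 20% difference lasting five minutes shifts a 35 min average by only about 3%. An hour should allow most of the acute arousal to subside, and I see little reason for one saline injection to transform the response to the next. Saline also has no pharmacological carryover, whereas giving ethanol first would contaminate the control window.

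I also wonder about drift over that hour. A mouse still settling into a new cage could lose gamma power steadily and mimic a drug effect. These animals have had 24 h to settle, however, the sessions start at the same time, and electrodes implanted a week earlier should change little in an hour. The baseline recording will show whether there is any appreciable trend.

The measurement itself suits the question. Intraperitoneal ethanol reaches the brain within minutes, and at 1 g/kg substantial exposure persists through the analysis window. The injection is only about 0.16 mL for a 25 g mouse and is matched by the saline. Dividing within each animal also cancels stable differences in signal amplitude between electrodes.

I therefore expect the mean ratio to approximate the true effect of this ethanol injection relative to saline, averaged over the first 35 min, with only a small contribution from order. A ratio of 0.8, for example, would reasonably be read as ethanol reducing gamma power by about 20%.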